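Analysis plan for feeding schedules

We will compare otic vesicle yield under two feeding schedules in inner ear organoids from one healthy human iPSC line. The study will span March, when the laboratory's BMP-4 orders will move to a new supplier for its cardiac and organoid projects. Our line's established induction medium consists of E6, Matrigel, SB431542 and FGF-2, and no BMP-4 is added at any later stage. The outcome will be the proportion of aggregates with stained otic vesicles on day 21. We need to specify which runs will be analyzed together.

Runs from before and after March will enter the same analysis. A supplier change would matter if these cultures received BMP-4 on day 0, because the dose needed for otic induction can reportedly move by a factor of up to sixteen. We would then retitrate, using a day 3 outer layer near 36 µm as an early guide and verifying it by otic staining, given that findings are not uniform among laboratories.

Our recipe contains no added BMP-4. The new product will never reach these aggregates, so neither its activity nor its storage can affect the comparison. No dose series or supplier term is required.

Each independent differentiation will include both feeding schedules. On day 21, a scorer blinded to schedule will count aggregates with vesicles positive for CDH1, TFAP2A and SOX10 and divide by the number examined. We will calculate the difference between schedules within each run and report the mean difference with its 95% confidence interval. Culture will continue through March on the existing protocol.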